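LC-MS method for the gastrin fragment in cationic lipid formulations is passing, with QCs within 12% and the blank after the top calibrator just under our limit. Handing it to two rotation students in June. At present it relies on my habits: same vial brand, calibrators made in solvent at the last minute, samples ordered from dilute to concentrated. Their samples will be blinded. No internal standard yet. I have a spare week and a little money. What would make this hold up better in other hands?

Spend the money on a stable isotope labelled version of the fragment, and order it now because synthesis can take weeks. Choose a mass shift that clears the native isotope envelope at your charge state, usually at least 6 Da. Added before extraction, it corrects for subsequent losses and ion suppression. A close analogue is cheaper, but tracks suppression less well.

Give the first two days to carryover, which the internal standard won't fix. Your blank barely passes, and blinding removes the protection of your run order. Try a longer needle wash, testing 50% acetonitrile with 0.1% ammonium hydroxide if the hardware allows, since acidic gastrin peptides dissolve better in base. Add an isopropanol-rich column wash, because retained cationic lipid can hold peptide. A gradient without an injection after the top calibrator helps separate column from injector carryover. Aim for a quarter of your limit. Failing that, lower the top calibrator and put blanks between samples.

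Next, spend two days on the calibrators. Make them in blank formulation and extract them like samples, since solvent standards miss lipid binding and suppression. Check low and high QCs at both extremes of lipid content, after 24 to 48 hours in the autosampler, and in a second vial type. That shows which habits matter. Specify your vial, buy enough for the rotation, and freeze single-use stocks and QCs once you've checked that they survive thawing.

Write a short procedure with a saved injection sequence and explicit rules: QCs within 15%, blanks below 20% of the lowest calibrator's response, dilution of anything above range, and reinjection of low samples that follow high ones.

On the last day, have a colleague run blinded, shuffled QCs from the procedure alone, including a low straight after a high. Every question they have to ask you belongs in the instructions.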